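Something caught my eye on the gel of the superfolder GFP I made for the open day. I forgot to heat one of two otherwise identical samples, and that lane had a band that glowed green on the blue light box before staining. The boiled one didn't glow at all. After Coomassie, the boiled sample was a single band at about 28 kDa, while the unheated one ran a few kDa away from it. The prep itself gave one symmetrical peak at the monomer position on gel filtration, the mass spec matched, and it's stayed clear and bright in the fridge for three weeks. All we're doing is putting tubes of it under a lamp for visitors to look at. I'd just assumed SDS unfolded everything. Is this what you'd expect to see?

Yes, that's just what you'd expect, and your prep sounds fine. GFP's barrel is unusually resistant to SDS at room temperature, and superfolder is particularly tough, so it generally takes heat as well to unfold it. The chromophore only fluoresces while the folded barrel holds it rigid, which is why the unheated band glowed and the boiled one didn't.

The shift has the same explanation. Boiled protein unfolds, gets coated in SDS and runs according to its length, giving your band at about 28 kDa. Folded protein has a different shape and binds less SDS, so the ladder no longer gives its true mass. With one monomer peak and a matching mass spec, there's nothing more to check.

Keep it in the fridge and out of the light until the day. It will look best under a blue lamp viewed through an orange filter, with the room dimmed. You could also turn your accident into an exhibit by heating a small aliquot at 95 °C for five to ten minutes and standing it beside a glowing tube, so visitors can see that the same protein goes dark when it loses its shape.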